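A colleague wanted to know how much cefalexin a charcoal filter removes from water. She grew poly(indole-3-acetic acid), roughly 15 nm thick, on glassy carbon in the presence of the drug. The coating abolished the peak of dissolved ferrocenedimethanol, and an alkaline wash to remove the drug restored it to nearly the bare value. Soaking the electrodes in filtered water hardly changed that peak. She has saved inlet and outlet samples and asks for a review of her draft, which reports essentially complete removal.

Reporting complete removal would credit the filter for a reading that these electrodes could give with plenty of drug present. Extraction thins an imprinted film and opens pores. The nearly full recovery suggests that this film no longer limits ferrocenedimethanol, so rebinding has little effect on its current. Blocking before extraction offers no reassurance.

She needs a probe that the extracted film still hinders. Ferricyanide may look unattractive because an anionic film suppresses its signal, but the measurement depends on that hindrance.

1. Make fresh imprinted films and drug-free control films, recording ferricyanide peaks before and after coating. Use 10 mM ferricyanide in pH 7.4 phosphate buffer. Try differential pulse voltammetry from +0.55 to −0.30 V versus Ag/AgCl, with 100 mV, 50 ms pulses at 20 mV/s.
2. Extract for 30 minutes in stirred 0.1 M NaOH and record I₀. It should rise substantially yet remain clearly below the bare peak. Full recovery with this probe too would suggest film damage.
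3. Rinse with a fixed water volume, stir in probe-free solution for about 30 minutes, rinse identically and record I.
4. Plot S = (I₀ − I)/I₀ against log concentration for 10–1000 nM standards, using a new film each time. Do this for the controls as well, since similar slopes indicate largely nonspecific binding.
5. Measure inlet water, outlet water, blanks and spiked outlet water, diluting into range. Cefadroxil, cefaclor and ampicillin can also contribute if present.
6. If spike recovery is acceptable, calculate removal as 1 − C(outlet)/C(inlet). When the outlet is below the quantification limit, use that limit to state a minimum removal.

The evidence for this probe preference is narrow. She can verify it by taking both probes through all four stages with a known standard and comparing S and its margin over the control.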